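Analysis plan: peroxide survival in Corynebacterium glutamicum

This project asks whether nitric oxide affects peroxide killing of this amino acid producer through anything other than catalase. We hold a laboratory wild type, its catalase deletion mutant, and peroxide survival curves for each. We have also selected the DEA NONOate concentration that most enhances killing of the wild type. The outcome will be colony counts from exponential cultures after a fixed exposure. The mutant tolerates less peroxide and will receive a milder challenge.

Survival under NO and peroxide reflects opposing effects with different dose responses. In E. coli K-12, low NO sensitizes by fully blocking respiration, whereas higher NO both inhibits catalase and protects. Deleting catalase removes the advantage of the high dose but leaves the protection. Reusing our wild-type optimum could therefore hide a second pathway, so we will lower the donor as well as the peroxide.

1. We will find the lowest donor concentration that stops oxygen consumption in the mutant, using the assay's medium, pH and vessels.

2. The primary test will pair a donor dose at or just above that threshold with roughly bacteriostatic peroxide, even if this donor dose performed poorly in wild type. The corresponding E. coli starting point is 0.06 mM donor with 0.5 mM H2O2.

3. We will cross zero donor, the threshold, about 2.5 and 5 times the threshold, and the wild-type optimum with 0, 0.5, 1 and 1.5 times the bacteriostatic peroxide dose, using independent replicate cultures.

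4. For every pair, we will compute I = log10[S(both) / (S(donor) × S(H2O2))], where S is survival relative to untreated cells. Negative I indicates sensitization, and positive I indicates protection.

5. We will plot I and its uncertainty against donor dose without forcing a monotonic fit. Negative values at low doses will count as evidence of another target even if I returns to zero at the wild-type optimum.

6. If sensitization remains, we will test the respiratory explanation by deleting candidate flavin reductase or NADH dehydrogenase genes in the mutant and checking whether low-dose sensitization disappears.

7. We will report no detectable remaining target only if the entire grid lacks sensitization.

This reasoning rests on one E. coli background and medium, at peroxide levels well above physiological ones, and the protective mechanism is unproven. Reversal is expected here only if NO also protects C. glutamicum, which the high-donor combinations will help us check.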